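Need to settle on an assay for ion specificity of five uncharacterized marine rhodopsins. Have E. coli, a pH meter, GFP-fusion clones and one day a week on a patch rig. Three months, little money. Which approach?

Use light-driven pH changes in E. coli suspensions for all five, and save the patch rig for confirming the interesting ones. It costs little and distinguishes proton, sodium and chloride pumps.

Induce with 10 µM all-trans retinal and look for coloured pellets, a better sign of folded pigment than GFP. Wash three times in unbuffered 100 mM NaCl and resuspend at an OD600 of about 8 to 10. Stir at constant temperature, let the pH settle in the dark, then illuminate for three minutes with bright, heat-filtered light. Repeat with 10 to 30 µM CCCP, and in KCl and sodium sulfate.

Acidification abolished by CCCP indicates an outward proton pump, while alkalinization abolished by it suggests an inward one. Alkalinization that persists or grows with CCCP indicates a sodium pump if it disappears in KCl, or a chloride pump if it disappears in sulfate. Include empty-vector cells and a known pump, and shade the electrode, which can respond to light itself. Many rhodopsins tolerate C-terminal GFP, but it can block pumping, so retest any silent fusion with its native stop codon restored.

Allow six weeks for this, recloning for mammalian expression meanwhile if necessary. Then patch the best two and any coloured but silent ones, since channels are easily missed in suspensions and need reversal potentials measured under ion substitution. Before calling any inactive, patch it untagged, and also try an N-terminal membrane-targeting leader with the Kir2.1 trafficking signal between rhodopsin and GFP.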